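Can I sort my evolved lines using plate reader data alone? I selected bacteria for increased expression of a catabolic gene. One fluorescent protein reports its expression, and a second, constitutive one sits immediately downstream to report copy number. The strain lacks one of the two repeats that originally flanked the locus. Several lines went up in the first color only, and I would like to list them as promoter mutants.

Measure the dosage of the catabolic gene first. A raised marker supports amplification, but a flat one does not establish single copy. Losing the repeat closes only the commonest route to duplication. Repeat-independent duplications can still outcompete the few useful promoter substitutions, and because your marker gives no benefit, a duplication that stops just short of it is still selected. It then expands using its own homology.

Streak each line and pick a bright and an ancestral-looking colony, keeping unselected growth brief because extra copies collapse. Run qPCR on the selected gene and a distant single-copy locus. With efficiencies near 100%, copy number is 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct less the ancestor's. Ancestral replicates give you the single-copy range. Sequence the promoter in those same clones.

Then divide the background-corrected fold increase in expression, measured in nonselective medium, by copy number. Extra copies with a ratio near one indicate amplification alone, while a clearly higher ratio suggests a mutation too. Leave single-copy clones with ancestral promoters unassigned, and confirm any promoter change by rebuilding it in the ancestor.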